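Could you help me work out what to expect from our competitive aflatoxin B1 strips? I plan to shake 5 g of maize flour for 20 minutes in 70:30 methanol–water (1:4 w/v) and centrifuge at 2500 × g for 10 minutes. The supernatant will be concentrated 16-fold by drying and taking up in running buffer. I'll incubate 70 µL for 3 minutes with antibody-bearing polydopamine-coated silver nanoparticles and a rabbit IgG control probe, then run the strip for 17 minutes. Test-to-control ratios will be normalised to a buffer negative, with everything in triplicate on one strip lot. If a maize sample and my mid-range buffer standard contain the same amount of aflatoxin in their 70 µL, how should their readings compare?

Let's start with how much maize reaches the strip. We extract 5 g into 20 mL, giving 0.25 g/mL, and concentrate 16-fold to 4 g/mL. Our 70 µL therefore represents 280 mg of flour. Drying removes the methanol, so we can dismiss solvent damage to the antibody, but sugars, salts, phenolics, pigments and some lipid and zein remain. If only 1% of the flour extracts and redissolves, we have roughly 40 mg/mL of material that the standard lacks. Maize extracts are usually diluted to escape interference, and we are going far in the other direction.

That load can shift pH, slow flow, foul the adhesive polydopamine surface and weaken antibody binding. In a competitive strip, reduced capture looks like toxin. Oily or zein-rich residue could also hold aflatoxin away from the antibody and push the other way, but we have no reason to expect a balance.

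Would our ratio rescue us? It corrects changes that affect both lines proportionally, but the rabbit IgG control uses a different binding pair and cannot track interference with aflatoxin recognition. Our buffer negative contains no maize, so it cannot correct that either.

We should therefore expect different readings, most likely a weaker test line and lower normalised ratio for maize, overstating its aflatoxin. The size, and confirmation of the direction, need a test. We should process toxin-free maize identically, spike it after reconstitution and compare its curve with buffer. For real samples, we should use matrix-matched standards and a maize negative, concentrating less if the blank is strongly suppressed.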